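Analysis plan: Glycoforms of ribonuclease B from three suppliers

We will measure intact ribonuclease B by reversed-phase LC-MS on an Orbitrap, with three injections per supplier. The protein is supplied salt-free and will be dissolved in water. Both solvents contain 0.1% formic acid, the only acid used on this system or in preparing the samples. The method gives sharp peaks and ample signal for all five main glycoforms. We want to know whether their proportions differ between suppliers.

A hasty analysis could report supplier differences after adding collision energy that was never needed and might alter the glycoform pattern. Minimum-energy All Ion Fragmentation is useful when trifluoroacetic acid forms adducts that split the signal, as it does with intact hCG. Here only formic acid is present, so there are no such adducts to remove, and signal is already sufficient.

We will therefore acquire ordinary full scans without dissociation, deconvolute every run identically and divide each glycoform's intensity by the total. We will compare those fractions between suppliers, alongside the spread between injections.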